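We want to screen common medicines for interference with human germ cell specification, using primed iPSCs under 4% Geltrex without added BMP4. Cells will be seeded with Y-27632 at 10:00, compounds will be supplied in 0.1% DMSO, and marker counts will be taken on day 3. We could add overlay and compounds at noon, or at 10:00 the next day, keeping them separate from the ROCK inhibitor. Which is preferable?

Avoiding an overlap between drugs is attractive, but here it also shifts the event that launches the process you're measuring. In a differentiating culture, such a shift can change the cell types produced, leaving an assay without the response it was meant to test.

Your second schedule delays the matrix until 24 hours, which yields epiblast-like or amniotic cysts and no germ cell-like cells. With vehicle wells already at zero, a medicine that blocks specification would look just like a harmless one.

Take the noon option. An overlay about 2 hours after seeding produces both amnion-like and germ cell-like cells, an effect of timing that has no established explanation. That first overlay must contain 10 µM Y-27632, so accept the overlap and keep it identical across wells. At 10:00 the next day, change to fresh 4% Geltrex with compounds but no Y-27632, and repeat daily. Vehicle wells should reach a few percent TFAP2C/SOX17/NANOG-positive cells, while wells given 500 nM LDN193189 for the first two days should show what suppression looks like.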